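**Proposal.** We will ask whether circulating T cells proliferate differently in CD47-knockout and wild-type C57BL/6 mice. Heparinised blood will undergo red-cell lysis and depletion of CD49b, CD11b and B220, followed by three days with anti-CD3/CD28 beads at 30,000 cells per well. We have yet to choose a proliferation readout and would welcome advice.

**Review.** Your choice depends on whether one removal method performs equally in both groups. Coverage can shift with biological context, leaving unnoticed activity behind. Fungal genes silenced in a flask, for example, can be expressed again inside a plant, possibly through cross-regulation.

From spleen, this cocktail lets through immature NK cells lacking all three targets. Knockouts have more, and theirs divide more in stimulated cultures. If blood behaves similarly, a whole-well assay would confuse both underseeding and NK growth with altered T-cell proliferation.

I would therefore use dye dilution by flow cytometry. Stain every preparation from both genotypes for viability, CD3, CD4, CD8 and NK1.1 to learn whether blood has this carryover, and equalise CD3+ input. Restain at harvest, reading division within NK1.1-negative CD4+ and CD8+ cells, because stimulation lowers surface CD3.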